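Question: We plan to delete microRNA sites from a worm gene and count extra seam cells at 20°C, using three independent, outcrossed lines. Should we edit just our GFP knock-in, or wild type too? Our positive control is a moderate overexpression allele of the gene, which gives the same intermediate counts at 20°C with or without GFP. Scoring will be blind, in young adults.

Best answer: Off-target cuts are the first thing people will mention, but independent, outcrossed lines cover that.

The real question is whether a fusion can speak for the unmodified protein, because an appendage can block contacts or add its own. The tag mNeonGreen, for instance, forms spots unaided in worm neurons, probably by aggregating. In experiments like yours, GFP weakens LIN-28 enough that a severalfold excess leaves worms looking normal.

That kind of masking requires the tag to cost enough activity to matter near the threshold for a defect. If yours did, your positive control would give fewer extra cells with GFP than without. It gives the same number. Agreement in a severe mutant would prove little, since a huge excess overwhelms the handicap, but a moderate allele is the right test.

Edit just the knock-in. Keep its unedited parent as the control, and take both fluorescence and seam cell counts from those lines at 20°C.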